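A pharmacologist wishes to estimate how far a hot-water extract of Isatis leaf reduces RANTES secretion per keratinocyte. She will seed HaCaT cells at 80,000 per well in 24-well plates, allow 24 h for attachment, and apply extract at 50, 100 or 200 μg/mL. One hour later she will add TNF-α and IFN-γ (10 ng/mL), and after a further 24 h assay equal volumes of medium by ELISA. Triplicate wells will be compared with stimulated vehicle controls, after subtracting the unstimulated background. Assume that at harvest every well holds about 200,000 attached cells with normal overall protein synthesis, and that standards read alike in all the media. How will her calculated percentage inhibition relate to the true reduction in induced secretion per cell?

An ELISA on conditioned medium measures the RANTES accumulated during incubation. With equal culture volumes, that concentration reflects the number of secreting cells multiplied by the average amount each releases. Subtracting the unstimulated background isolates the induced part.

A plant extract could lower the reading without reducing secretion per cell if it killed cells, slowed their growth or interfered with detection. Here, however, the wells start with equal numbers and all finish with about 200,000 attached cells, so cell number effectively cancels in the ratio. Normal protein synthesis argues against general poisoning, and the matching standards show that the extract does not distort the assay.

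Her calculated percentage inhibition will therefore match the true reduction in induced secretion per cell, within experimental error. At each concentration it is 100 × [1 − (treated − background)/(stimulated vehicle − background)]. A result of 60%, for example, means that the average cell released about 60% less induced RANTES over the 24 hours, with no further correction for cell number needed.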